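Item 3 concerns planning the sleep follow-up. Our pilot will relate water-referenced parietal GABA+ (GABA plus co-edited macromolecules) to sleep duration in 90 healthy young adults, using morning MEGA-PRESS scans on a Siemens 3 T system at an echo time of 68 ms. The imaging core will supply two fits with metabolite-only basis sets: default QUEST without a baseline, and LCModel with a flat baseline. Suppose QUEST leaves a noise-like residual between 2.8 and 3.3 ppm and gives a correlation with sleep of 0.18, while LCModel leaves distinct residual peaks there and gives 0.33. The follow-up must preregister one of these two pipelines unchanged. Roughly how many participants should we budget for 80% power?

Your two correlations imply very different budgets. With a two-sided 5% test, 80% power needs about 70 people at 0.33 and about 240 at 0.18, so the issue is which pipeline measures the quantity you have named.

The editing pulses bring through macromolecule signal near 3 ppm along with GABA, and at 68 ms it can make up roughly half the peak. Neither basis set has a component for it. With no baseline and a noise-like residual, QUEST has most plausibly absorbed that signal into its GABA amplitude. To absorb it, the fitted GABA line widens, and its flanks extend under whatever lies beside the peak. The optimiser gains equally from covering macromolecules or an artefact. Does the resulting area still represent only GABA+? A clean residual cannot say, because wrongly assigned signal also disappears from it. Conversely, LCModel could miss a fairly steady share of the peak with little harm to a correlation.

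You could not calculate the balance from the pilot's two numbers. Limited experimental evidence suggests where it lies: default QUEST tends to spread over a feature at 3.2 ppm, especially in Siemens spectra, whereas flat-baseline LCModel largely rejects it. The feature's origin is unsettled. QUEST also tends to reflect grey matter differences less well, though blaming the broadening is an inference. Its 0.18 may therefore be diluted by measurement error.

Preregister LCModel and start from about 70 usable participants, raising the budget to roughly 100 against the risk that 0.33 is optimistic. Ask the core for a plot of each mean GABA component over the mean spectrum, which should show whether either covers 3.2 ppm.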